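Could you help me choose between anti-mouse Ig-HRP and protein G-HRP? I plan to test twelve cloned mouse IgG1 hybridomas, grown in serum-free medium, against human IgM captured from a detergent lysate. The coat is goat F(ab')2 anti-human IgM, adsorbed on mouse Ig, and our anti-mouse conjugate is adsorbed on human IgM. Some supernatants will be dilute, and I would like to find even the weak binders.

Your coat is aimed at a protein that has a mouse counterpart, which raises the possibility that it will hold the test antibody without any antigen between them. In a fresh fusion, that matters. Even adsorbed anti-human IgM can catch mouse IgM, probably through shared μ-chain epitopes, and anti-mouse Ig then makes IgM secretors look like binders. Protein G on an F(ab')2 coat avoids those signals because it ignores IgM.

But that error needs mouse IgM in the well, and your cloned IgG1 lines supply none. Protein G would have no such signal to remove, and its lower sensitivity could cost you the weak binders. Use anti-mouse Ig-HRP alone, with your ordinary blanks and controls.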